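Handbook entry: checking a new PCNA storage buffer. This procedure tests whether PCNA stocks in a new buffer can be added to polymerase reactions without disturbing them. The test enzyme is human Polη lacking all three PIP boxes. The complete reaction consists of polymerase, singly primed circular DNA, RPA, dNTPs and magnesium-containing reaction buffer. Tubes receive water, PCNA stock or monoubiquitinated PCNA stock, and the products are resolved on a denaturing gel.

Both clamps inhibit this mutant when RFC loads them, apparently by blocking access to the primer end. This mixture contains no RFC, and PCNA cannot slide onto a circle, so the ordinary expectation of no change applies.

1. Measure the fraction of primers extended beyond a fixed length, which corrects for uneven gel loading.
2. Divide each stock's value by the water value to isolate the addition's effect.
3. Pass stocks whose ratios equal one within replicate scatter.
4. Investigate any decrease with a buffer-only tube, because carried-over salt can inhibit extension.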